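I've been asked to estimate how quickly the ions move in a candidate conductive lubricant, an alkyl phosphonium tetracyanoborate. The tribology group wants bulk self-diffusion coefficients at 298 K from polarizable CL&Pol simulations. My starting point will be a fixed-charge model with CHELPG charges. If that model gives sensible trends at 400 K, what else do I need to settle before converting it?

Charges that serve a fixed-charge model can fail once polarization is added. For this liquid in CL&Pol at 298 K, CHELPG anions tend to cluster, and diffusion comes out severalfold too slow. Good trends at 400 K therefore can't reassure me.

Matching measured density and diffusion takes atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with Lennard-Jones well depths scaled only between oppositely charged ions. Combining ADCH with scaling of every pair would overshoot diffusion roughly tenfold. I'll swap the anion charges today and leave the like-ion well depths alone.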